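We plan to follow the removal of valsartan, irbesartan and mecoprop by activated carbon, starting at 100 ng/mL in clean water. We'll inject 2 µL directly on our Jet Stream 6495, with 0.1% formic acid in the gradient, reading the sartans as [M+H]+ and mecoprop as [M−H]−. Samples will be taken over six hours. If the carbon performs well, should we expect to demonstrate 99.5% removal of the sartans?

The most removal you can demonstrate is set by the smallest residue you can measure, and yours will be measured in an all-purpose eluent. Such eluents don't serve all analytes equally. Some classes ionize far below their potential, with nothing in a strong starting peak to reveal it.

Your claim requires quantifying 0.5 ng/mL. In formic acid the sartans may well drop below quantification before that, leaving you with a weaker "greater than" figure however good the carbon is.

On your source, expect most sartans to give about tenfold more signal with 1 mM ammonium fluoride, where optimized limits can be 0.1–0.3 ng/mL. Don't expect the same for mecoprop, because phenoxy acids, like perfluorinated ones, change by only 20–40% in negative mode. Why the classes differ is unknown, and the tenfold estimate has a slim basis.

Before adding any carbon, compare replicate injections in both additives, flushing well and widening the windows. Use 5 ng/mL, which should be measurable in both and stay well within the linear range after a tenfold gain. Then switch to fluoride, once you've verified that each sartan's weaker transition has a signal-to-noise ratio of at least 10 at 0.5 ng/mL.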